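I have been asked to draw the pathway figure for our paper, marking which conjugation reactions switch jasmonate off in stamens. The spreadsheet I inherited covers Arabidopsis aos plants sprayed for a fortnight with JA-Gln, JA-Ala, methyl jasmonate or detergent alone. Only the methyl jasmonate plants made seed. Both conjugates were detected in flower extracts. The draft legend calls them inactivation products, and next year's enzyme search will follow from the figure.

Before drawing those arrows, I need to know whether an active conjugate would have scored differently. Probably it would not, since even sprayed JA-Ile leaves aos essentially sterile. Volatile methyl jasmonate only shows that the plants were rescuable, and flower extracts include material that never reached young anthers.

I will label both branches unresolved. Next I will try placing JA-Ile inside buds, an unproven route, and retest the candidates identically only once JA-Ile rescues reproducibly. Vehicle, methyl jasmonate and JA-Ile will run alongside them. The search for inactivating enzymes should wait.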